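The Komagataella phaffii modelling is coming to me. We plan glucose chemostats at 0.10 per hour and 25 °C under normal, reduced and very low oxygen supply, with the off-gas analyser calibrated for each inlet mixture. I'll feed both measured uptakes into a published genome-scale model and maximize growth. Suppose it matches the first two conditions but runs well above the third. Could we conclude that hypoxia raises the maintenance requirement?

Everyone will ask whether the gas readings hold at low oxygen, but calibrating for each mixture addresses that.

What bothers me is that I'd be turning the gap between an optimum and an observation into a property of the cell. That works only if the optimum is biologically attainable. Tighten one supply, and a solver may compensate through a circuit that exists only on paper. An invented gain in the model then looks just like an extra expense in the organism.

In our third condition the tight supply is oxygen, and the apparent expense would be maintenance. We could end up publishing a network error as a stress response. I know that Yeast 7 overshoots at high glucose-to-oxygen ratios with both uptakes constrained, because of a loop that probably provides energy without respiration. There, the unsupported mitochondrial aspartate transport reaction r_1117 must also be bounded at (0, 0). I have no such knowledge of this model, and a real hypoxic cost remains possible, so the mismatch alone would establish neither explanation.

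I'll take the lowest-oxygen case, lock growth at its maximum and minimize total absolute flux. Then I'll look for unusually large exchanges and internal fluxes that dwarf glucose uptake, checking mitochondrial transport first. Any loop reaction without a documented basis gets blocked on its own, followed by a rerun of all three conditions. A real culprit's removal should lower the third prediction and largely spare the other two. Only a gap that outlasts this search will go into a maintenance estimate.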